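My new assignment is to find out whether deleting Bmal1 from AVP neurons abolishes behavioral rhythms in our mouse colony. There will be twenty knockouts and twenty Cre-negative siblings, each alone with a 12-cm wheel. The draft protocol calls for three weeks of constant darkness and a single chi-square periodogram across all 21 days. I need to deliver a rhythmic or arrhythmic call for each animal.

That 21-day window straddles the point where the behavior may change. In one line of this genotype, split, long-period running gives way to no detectable rhythm in most mice after about 10 to 20 days. The early cycles could earn a significant peak for an animal whose rhythm has since gone. I need about four weeks at minimum, with the final week scored separately and identically in both genotypes.

Wheels alone won't answer a question about behavior generally, either. Most such knockouts look weakly rhythmic on home-cage sensors. I can't assume wheels cause the difference, since cohorts and scoring might account for it. And other labs' results are mixed, so our colony needs its own check.

I'll randomize half of each genotype to wheel-free cages, mount sensors on all forty, and examine the first and last 7 and 14 days. If only the wheel group fades, I'll report both assays. If both fade, I won't blame wheels, and if neither does, either assay will do. I'm reserving the room for five weeks.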